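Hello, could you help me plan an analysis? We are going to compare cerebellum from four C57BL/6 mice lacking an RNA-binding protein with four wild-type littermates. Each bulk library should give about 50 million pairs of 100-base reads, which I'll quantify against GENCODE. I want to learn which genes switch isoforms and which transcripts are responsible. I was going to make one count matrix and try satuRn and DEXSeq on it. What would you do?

I would make edgeR the main analysis and keep two matrices. Reads that match multiple isoforms make transcript counts extra noisy, and the correction for this benefits only certain tests.

1. Run Salmon with `--numGibbsSamples 100` for every mouse.
2. Import with `catch <- catchSalmon(paths)`. Save the raw estimates, and make a second matrix with `catch$counts / catch$annotation$Overdispersion`. Filter and normalize after dividing.
3. With at least edgeR 4.6.0 and limma 3.64.0, run glmQLFit and then diffSplice on the divided matrix. In simulations of inbred-like mice with twofold changes, this ranks best and controls the false discovery rate (FDR). It isn't established how much of that comes from dividing.
4. Give DEXSeq the divided matrix, which controls its gene-level FDR in such simulations. Don't let it name the responsible transcripts, as those tests are too liberal on either matrix.
5. Give satuRn the raw matrix, since division harms its rankings. With four mice per group, expect its recommended empirical P-values to yield little or nothing, even if switches exist.
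6. Don't add DRIMSeq. Division barely reduces its excessive FDR.
7. Check the choice, because labs do not all get the same results. Simulate several datasets as reads, since simulated counts skip the assignment step. Include known switches and unchanged genes, with your annotation, variability and four replicates per group. Quantify with Salmon and run each candidate on both inputs, first filtered separately and then on one shared transcript list. If a gap disappears on the shared list, filtering is the suspect. If it remains, the divided values are implicated, though you won't have learned why.

Use undivided counts for ordinary gene-level expression. For the switches, eliminate anything with excessive FDR and take the most powerful survivor. If the differences are no bigger than run-to-run scatter, report edgeR diffSplice on divided counts.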